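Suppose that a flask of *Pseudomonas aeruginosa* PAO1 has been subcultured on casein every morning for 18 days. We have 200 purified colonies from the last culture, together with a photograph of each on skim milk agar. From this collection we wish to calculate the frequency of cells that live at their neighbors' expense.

Begin with the food. Growth on casein takes two secreted enzymes, LasB and the aminopeptidase PaAP. Losing LasR curtails both, while losing RpoS curtails PaAP and leaves milk clearing intact.

Let L, R and D count lasR-type, rpoS-type and doubly deficient isolates. Then:

Cheater frequency = (L + D + R)/200.

Missing halos, backed by failure to grow on adenosine, reveal only L + D. The shortfall is R/200, which can reach roughly one quarter.

We therefore need a trait that tracks RpoS. Growth on N-acetyl-L-glutamate as sole nitrogen source serves. Supply it at 0.5% in ammonium-free M9 agar with 0.5% sodium pyruvate, and incubate all isolates for 24 hours at 37°C. R is the number of halo formers showing marginal growth or none, judged against wild-type, lasR and rpoS controls.

This last link is empirical, unexplained and thinly tested, so apparent cooperators need checking as well. For representatives of each class, sequence rpoS and measure m = ln(final CFU/initial CFU)/time on casein. Cheating requires low m alone and m(isolate)/m(cooperator) > 1 at 1:99 against a psdR-matched partner.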